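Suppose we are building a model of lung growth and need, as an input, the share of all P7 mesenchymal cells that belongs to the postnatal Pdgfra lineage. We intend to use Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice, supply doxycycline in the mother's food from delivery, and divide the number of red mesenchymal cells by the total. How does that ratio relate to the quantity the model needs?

Inject each pup with doxycycline at birth, as well as feeding the mother, before using that ratio. The reason follows from how a cell comes to be counted.

A cell turns red when doxycycline lets rtTA switch on Cre and Cre activates the reporter. Its descendants stay red. Let N be the number of mesenchymal cells, f the lineage's true share, and e the fraction of the lineage that is labeled. Assuming negligible background, the red count is N × f × e, so the measured ratio is f × e. Counting more cells does nothing to remove the factor e.

Now let m be the fraction of lineage cells with some fate marker. Assuming labeling is indifferent to fate, the marked share of red cells is (N × f × e × m) ÷ (N × f × e), which is m. Since e cancels, plausible fate proportions cannot show that labeling was complete. Estimate efficiency from the fraction of Pdgfra-expressing cells that are red.

The next step comes from bench experience, not algebra: in this strain's first-week lung mesenchyme, e is far lower with maternal chow alone than with a pup injection added. That experience supplies no numerical correction, so improve the labeling itself.

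Keep the pregnant female on ordinary food. At P0, weigh each pup and inject 100 mg/kg once, intraperitoneally, with a 30-gauge or finer needle, watching for leakage. The volume in microliters equals dose in mg/kg × weight in grams ÷ concentration in mg/mL. For a 1.2 g pup and 10 mg/mL in sterile saline, that is 12 µL. Feed the mother chow containing 625 mg doxycycline per kg from P0 to P7.

Check the background assumption in undosed mice of the same genotype. If efficiency is poor, check technique, drug and genotypes, then try repeat dosing. Give the model the ratio from well-labeled, injected pups, and treat it as reflecting a week of labeling.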